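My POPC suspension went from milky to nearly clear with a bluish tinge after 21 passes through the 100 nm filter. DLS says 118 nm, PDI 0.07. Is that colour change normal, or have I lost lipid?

That colour change is normal and is just what a good extrusion looks like. The starting suspension is milky because large multilamellar vesicles scatter all wavelengths strongly. Vesicles around 100 nm scatter far less, and scatter blue more than red, which gives the tinge.

Your DLS result is good too. A diameter of 118 nm is typical for a 100 nm filter, and a PDI of 0.07 indicates a narrow distribution, so there is no need for more passes.

POPC is fluid at room temperature and usually extrudes with little loss. Unless you saw a leak or recovered noticeably less volume, carry on. If you need an exact concentration, run a phosphate assay on samples from before and after extrusion, or use the Stewart assay if your buffer contains phosphate.

Store the vesicles at 4 °C, ideally under argon or nitrogen, and use them within about a week. Don't freeze them, as that changes their size.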